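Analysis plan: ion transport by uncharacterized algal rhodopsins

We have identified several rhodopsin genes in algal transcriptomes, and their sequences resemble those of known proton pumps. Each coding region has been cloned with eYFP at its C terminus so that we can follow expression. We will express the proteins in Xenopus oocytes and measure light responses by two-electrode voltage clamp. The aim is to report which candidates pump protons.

No candidate will be scored negative from its existing clone. Direct attachment of eYFP, or even a small epitope, to the C terminus can abolish a working pump's current despite visible surface fluorescence. An untagged protein can also appear silent if little of it reaches the surface.

**Constructs.** Fusions that give clear currents will be kept. Every other candidate will be rebuilt in both of these forms:

1. The untagged form will retain its native C terminus.
2. The delivery form will contain, in order, residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, the candidate trimmed of any predicted N-terminal targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.

**Recording.** Both forms, the original fusion and a known pump will be compared within the same oocyte batches. We will inject about 30 ng of cRNA, incubate for two to three days at 16°C with 1 µM all-trans-retinal, and record light responses from −120 to +30 mV.

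**Scoring.** Current restored by tag removal alone will implicate the tag. If the leader raises both surface fluorescence and current, delivery was probably limiting. A silent direct fusion will be entered as undetermined, and silence in every form will prompt an independent assay with untagged protein.

**Confirmation.** A proton pump's current must persist when N-methyl-D-glucamine replaces sodium and aspartate replaces chloride. It should remain outward across roughly pH 5.6–8.8, weakening with external acidity and negative voltage. Reversal suggests a channel and will trigger resequencing, since one substitution at the conserved helix III arginine can produce a proton channel.

**Limits.** The construct design rests on essentially one protein, so our comparisons will determine whether it helps each candidate. Later growth or complementation work will use untagged protein unless the tagged form has proven active.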